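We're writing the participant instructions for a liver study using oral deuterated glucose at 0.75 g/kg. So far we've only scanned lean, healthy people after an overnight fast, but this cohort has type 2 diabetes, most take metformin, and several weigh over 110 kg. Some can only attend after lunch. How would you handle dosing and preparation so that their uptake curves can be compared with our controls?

I'd keep 0.75 g/kg with a cap, scan in the morning after an overnight fast wherever possible, and add a few controls to match any departures. A 60 g cap is common in deuterium studies, but 75 g matches the clinical tolerance test and keeps everyone up to 100 kg on your existing dose. If your controls had a cap, use that. Record the actual dose and lean mass, since dosing by total weight gives heavier people more per kilogram of lean tissue.

Afternoon visits are the harder problem, because both a recent meal and time of day change glucose handling. Offer early or weekend slots first. Otherwise, provide a standard light breakfast to finish by 7 am, then allow only water until dosing at about 3 pm. Scan some controls on that schedule, ideally previous volunteers, before pooling results.

Have the study doctor set the medication instructions. My default would be to take metformin as usual the evening before and delay that day's dose until the meal after scanning. Studying untreated physiology needs a longer, supervised washout. Insulin, sulfonylureas and SGLT2 inhibitors need individual fasting plans, and I'd book those participants only in the morning. Consider excluding GLP-1 agonist users, because delayed gastric emptying distorts the curves.

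The morning instructions could read: "Eat normally for three days, and avoid alcohol and hard exercise for 48 hours. Have only water for ten hours before your visit. Follow your personal medication plan and bring your medicines. If you feel shaky or sweaty, or your glucose is below 4 mmol/L, take sugar immediately and call us."

Check glucose before dosing and discharge, with agreed limits for postponing or treating. Sample plasma glucose, insulin and deuterium enrichment at baseline and every 15 to 30 minutes, because a higher liver curve may simply reflect higher blood glucose. If your original controls lack these samples, collect them in the new ones.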